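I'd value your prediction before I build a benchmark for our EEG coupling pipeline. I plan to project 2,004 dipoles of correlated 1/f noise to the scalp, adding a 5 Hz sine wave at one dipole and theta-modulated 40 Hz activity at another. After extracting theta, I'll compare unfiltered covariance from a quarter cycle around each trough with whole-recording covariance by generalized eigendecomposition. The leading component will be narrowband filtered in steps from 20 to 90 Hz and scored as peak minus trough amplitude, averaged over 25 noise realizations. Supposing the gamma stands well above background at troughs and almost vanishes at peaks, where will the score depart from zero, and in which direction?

I'd expect a negative score around 40 Hz, since the decomposition should recover the gamma source, whose amplitude is greatest at troughs. Could theta itself fake coupling elsewhere? That would take sharp waveform features with harmonics reaching 20 Hz and above. But yours is a pure sine, and linear projection to the scalp adds no harmonics. The background is independent of that sine's phase, so its contribution should largely average out over 25 realizations.

So the prediction holds: one negative dip centred near 40 Hz, spanning roughly 35 to 45 Hz, with scores near zero elsewhere. Its exact depth and width depend on how much of the ±5 Hz sidebands your filters pass.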